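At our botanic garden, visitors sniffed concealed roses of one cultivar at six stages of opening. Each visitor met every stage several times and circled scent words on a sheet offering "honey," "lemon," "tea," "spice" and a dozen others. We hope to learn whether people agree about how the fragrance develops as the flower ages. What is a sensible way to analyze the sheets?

Most people would first correlate visitors' word frequencies, perhaps after subtracting each word's average. Both versions can hide agreement, because one visitor's shift from "lemon" to "honey" shares no columns with another's simultaneous shift from "tea" to "spice."

Instead, give each visitor a table of word proportions by stage. Measure the gap between every two stages as the square root of the summed squared differences in proportions. Correlate these fifteen gaps between each pair of visitors, then average. The result tells you whether people place large and small scent changes at the same stages, whatever they call them.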